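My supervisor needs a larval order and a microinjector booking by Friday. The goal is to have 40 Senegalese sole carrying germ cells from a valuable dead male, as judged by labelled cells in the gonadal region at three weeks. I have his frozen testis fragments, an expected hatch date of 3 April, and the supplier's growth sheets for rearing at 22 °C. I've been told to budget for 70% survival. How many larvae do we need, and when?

I can't size the order until I settle the date, because the fraction that incorporates cells depends on recipient stage. My instinct is to book the first day the larvae can take a needle, while their immunity is immature. But that would give me a tenth or fewer positive, whereas larvae entering metamorphosis should give roughly a quarter. Waiting until metamorphosis is ending loses the advantage again.

At 22 °C, onset comes around day 10, so I'll book 13 April and keep the adjacent days free. I'll check that against the growth sheets, look at the fish daily, and take those around 5.2 mm that are just beginning to change. A slightly shifted eye is fine, but a fully settled fish is too late.

Now I can use larvae injected = positives wanted / (survival × 0.27). That gives 40 / (0.70 × 0.27), or 212. The planning rate rests on slim evidence, so I'll request 270, plus uninjected controls, and check it against our own three-week count. Booking the earliest date could have required well over 500. I should also warn my supervisor that positive fish won't necessarily make this male's gametes.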